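Sequence typing is meant to tell microbiologists which strain they have recovered from a mouse. It reads only seven conserved genes, however, so resident Staphylococcus aureus can match an introduced strain and be counted as successful colonisation.

Chromatin researchers locate the gene-silencing complex HUSH through one subunit, MPP8. Because MPP8 also binds without HUSH, its signal can rise where the complex is being lost. Both labels have more owners than their users assume.

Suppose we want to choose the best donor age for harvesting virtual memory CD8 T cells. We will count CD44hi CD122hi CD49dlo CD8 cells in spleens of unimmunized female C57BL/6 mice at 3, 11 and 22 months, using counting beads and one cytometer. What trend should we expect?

Here too, one rule assigns identity across different conditions. Anything else satisfying it adds its own trend to the total.

| Label | Intended target | Also included |
|---|---|---|
| Sequence type | Introduced strain | Residents |
| MPP8 | HUSH | MPP8 outside HUSH |
| Three-marker gate | Virtual memory cells | Ly49+ regulatory CD8 cells |

The direction depends on a fact that analogy cannot supply: the regulatory cells peak around 10–12 months and then decline, while virtual memory cells keep accumulating. The early gain may therefore look too large and the later gain too small, flattering middle-aged donors.

Split the gate before counting. Add anti-Ly49C/F/I/H (clone 14B11) in its own channel, measure the positive fraction, f, in each mouse, and multiply the gate count by (1 − f). Other laboratories report mixed results, so check the overlap in your colony, and choose donors by Ly49− cells per spleen.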